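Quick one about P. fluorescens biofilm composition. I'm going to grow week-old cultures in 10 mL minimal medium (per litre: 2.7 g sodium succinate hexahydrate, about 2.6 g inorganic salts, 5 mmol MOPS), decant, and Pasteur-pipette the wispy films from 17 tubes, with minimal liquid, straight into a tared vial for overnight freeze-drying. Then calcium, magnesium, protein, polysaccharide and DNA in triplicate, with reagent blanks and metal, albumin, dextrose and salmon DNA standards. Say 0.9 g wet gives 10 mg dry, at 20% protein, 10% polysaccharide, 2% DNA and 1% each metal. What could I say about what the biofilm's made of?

You could say the material contains protein, polysaccharide and DNA at about 10:5:1, but those percentages would understate their share of the biofilm, because roughly 40% of your dry sample is probably dried medium.

Your 0.9 g of wet film holds about 0.89 mL of water, nearly all of it spent medium. The recipe gives roughly 4 to 5 mg of solids per mL, including 1 mg of MOPS, depending on how much succinate is consumed. Freeze-drying therefore leaves about 4 mg of medium in your 10 mg, which reagent blanks won't correct. The biofilm itself would be nearer 33% protein, 17% polysaccharide and 3% DNA, as rough estimates. Any calcium and magnesium in that liquid also count towards your metals, so you can't call them all biofilm-bound.

I'd freeze-dry and assay a known volume of filtered spent medium alongside, then subtract its contribution from both the dry mass and each analyte, using the water lost on drying as the carryover volume. Spinning the films down first would shrink that correction.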